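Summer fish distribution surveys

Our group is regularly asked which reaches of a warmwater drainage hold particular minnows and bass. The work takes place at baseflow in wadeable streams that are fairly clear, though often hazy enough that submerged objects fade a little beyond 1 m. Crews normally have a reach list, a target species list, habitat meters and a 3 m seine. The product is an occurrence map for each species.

A map made by seining simply because the water looks hazy can show many occupied reaches as empty. For open-water minnows and bass, expect snorkeling often to give two to three times as many detections, and to keep an advantage near 1 m visibility.

1. Measure horizontal underwater visibility. Snorkel if it exceeds 1 m and the targets swim in the open and are identifiable underwater. This choice matters most, because haze reduces seine detection too, and added depth, up to about 0.4 m, benefits only snorkeling.
2. Use capture methods where visibility is below 1 m, the water is too shallow, or identification requires specimens. Do not assume that snorkeling is better for darters or other cryptic or cover-bound fishes.
3. Cover 100 to 200 m in good daylight, moving upstream at about 2 m per minute. Assign one or two observers to lanes according to width so that all wadeable habitat is searched. Walk slowly and scan any patches too shallow for a mask.
4. Visit at least twice in the season, since repeats let you estimate detection. Record clarity, depth, temperature and velocity. Fast current hampers both methods.
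5. For untested species, use both methods at some reaches. Snorkel first, because hauling disturbs the habitat.
6. Fit an occupancy model to separate absence from nondetection. Let logit(p), where p is per-visit detection, depend on species, method, the four covariates and depth squared. Allow species, clarity and depth effects to vary by method.
7. Calculate (1 − p)^k, the chance of missing an occupied reach in k independent visits. For illustration, two visits miss 9% at p = 0.7 and 49% at p = 0.3. Inspect the uncertainty intervals, and add visits or another method where misses remain likely.

The evidence covers few species and does not rank snorkeling against larger seines or electrofishing.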